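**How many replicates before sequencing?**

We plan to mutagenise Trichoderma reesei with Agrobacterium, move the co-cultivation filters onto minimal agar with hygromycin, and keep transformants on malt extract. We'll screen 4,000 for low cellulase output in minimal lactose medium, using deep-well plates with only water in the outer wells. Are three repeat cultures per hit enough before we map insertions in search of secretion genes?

**Best answer**

Evaporation at the edges is the usual worry, but your water border should handle that. I'd look earlier, where strains show that they can live without supplements only while surrounded by other cells.

Leaving an ingredient out proves little when the surroundings can replace it, so the need for it gets underestimated. Pharmacologists meet this when selective doses of a sphingosine kinase 1 inhibitor do little to cultured cells, possibly because serum delivers the lipid that the enzyme would have made.

Your filters carry bacteria and untransformed hyphae, which might nourish a mutant unable to make some nutrient. Malt extract would preserve it. Alone in a well, it would starve and yield little cellulase in all three repeats, and you would count a secretion gene too many.

In Fusarium, minimal selection can recover mutants that barely grow on that medium alone, and growth-dependent screens concentrate them. For Trichoderma this is a suspicion, so test for auxotrophy before spending on replicates. Purify each hit from one spore on rich medium and confirm that it is bacteria-free. Spot equal numbers of washed spores, well apart, on rich, antibiotic-free selection and screening media, including the parent. After a week, try nutrient pools on any that thrive only on rich medium. Then replicate with biomass measurements, setting aside strains whose growth and cellulase both return with a supplement.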